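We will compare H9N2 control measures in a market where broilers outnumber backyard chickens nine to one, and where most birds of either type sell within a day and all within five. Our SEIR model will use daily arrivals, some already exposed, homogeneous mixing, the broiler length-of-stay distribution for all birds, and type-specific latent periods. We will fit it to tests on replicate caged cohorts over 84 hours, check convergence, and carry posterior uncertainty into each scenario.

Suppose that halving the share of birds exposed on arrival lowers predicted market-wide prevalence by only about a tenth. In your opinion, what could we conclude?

The result turns on where infections originate. If prevalence mostly reflected birds infected before arrival, halving their share should come close to halving it. A fall of only a tenth implies that transmission inside the market largely replaces the infections prevented. That is plausible despite rapid turnover, provided latency is short and birds that remain for several days keep infecting new arrivals.

The assumption most worth weighing is the use of broiler stay times for backyard chickens, since longer stays give more opportunity to become infectious. To overturn the result, the true backyard distribution would have to change the market's total infectious bird-time substantially. Here, backyard birds make up only a tenth of the population, most of both types leave within a day, and none stays beyond five. Any remaining difference should shift the predicted reduction modestly. If backyard birds linger somewhat longer, that would strengthen local transmission and make cleaner arrivals even less effective. Fitting replicate cohorts and carrying posterior uncertainty forward will provide an appropriate range around the estimate.

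I would conclude that, under the fitted model, within-market transmission is the main driver of H9N2 prevalence, and that halving exposed arrivals would achieve little on its own. Meaningful control would probably require measures that also reduce spread inside the market, such as shorter stays, less overnight carry-over or lower susceptibility through vaccination, which the remaining scenarios can compare.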